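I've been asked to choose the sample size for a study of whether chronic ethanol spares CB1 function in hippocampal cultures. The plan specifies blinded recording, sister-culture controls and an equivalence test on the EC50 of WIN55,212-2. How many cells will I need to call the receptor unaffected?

That claim would rest on a response that may have plenty in hand, and a surplus absorbs losses unseen. Yeast carry so much of the carrier Pex7 that a transport mutant delivers cargo to peroxisomes normally until the carrier is made scarce.

WIN, being highly efficacious, probably enjoys a similar surplus of receptors. More cells could just make me confident in a false reassurance. Its curve, including the EC50, can sit still while CB1 loses enough function to almost silence endocannabinoid signaling. Reports conflict, so I must check ours.

I'll pilot endogenous 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz, with WIN as comparator. Then I'll calculate the sample size from the scatter in 2-AG's EC50 and THC's maximum, and require equivalence on both.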